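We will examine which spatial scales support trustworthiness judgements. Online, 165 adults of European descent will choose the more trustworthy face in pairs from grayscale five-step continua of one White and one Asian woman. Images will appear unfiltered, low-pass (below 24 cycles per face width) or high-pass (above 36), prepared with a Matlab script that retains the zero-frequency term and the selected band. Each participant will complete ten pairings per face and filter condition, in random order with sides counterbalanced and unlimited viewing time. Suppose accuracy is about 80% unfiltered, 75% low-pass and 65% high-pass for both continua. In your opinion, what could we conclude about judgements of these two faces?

The signal begins as image differences along each continuum. Filtering keeps those within the selected band and discards the rest, including 24 to 36 cycles per face in both filtered versions. A brightness shift could confound the comparison, but the zero-frequency term sets mean intensity and is retained. Clipping or display gamma should leave only small shifts, shared by both faces in a pair.

Contrast is left behind unevenly, because most facial contrast energy lies at lower frequencies. High-pass images will be fainter, and online displays may lose some further fine detail. This could contribute to the ten-point gap, so the comparison concerns the bands as they naturally occur in these images. It cannot create above-chance performance. Finally, choices become accuracy scores, meaning agreement with the continuum's intended order, with counterbalancing removing side preferences.

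With 165 participants, the supposed results would show that either band supports trustworthiness judgements of these two faces, well above the 50% chance level. Coarse-to-medium information preserves most of the unfiltered performance, while fine detail alone is useful but less effective. The pattern holds for both continua, although one identity each cannot establish anything general about ethnicity.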